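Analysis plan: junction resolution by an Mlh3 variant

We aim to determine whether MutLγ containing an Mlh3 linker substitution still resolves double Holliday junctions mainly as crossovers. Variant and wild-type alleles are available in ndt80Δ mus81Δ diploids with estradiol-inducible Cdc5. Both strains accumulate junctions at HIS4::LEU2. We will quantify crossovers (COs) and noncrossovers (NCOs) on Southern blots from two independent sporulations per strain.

Ratios will be measured only after break formation has been stopped. Otherwise, arrested cells keep generating NCO precursors, which an activated nuclease probably also cleaves. Correction against uninduced cells could then make a variant that has lost its bias look normal.

Both strains will receive REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1. At 80–85% full synapsis by Zip1 staining, cultures will be split between 1 µg/mL rapamycin and vehicle. About an hour later, each will be sampled, split between 4 µM β-estradiol and vehicle, and followed to twelve hours.

A run qualifies only if junctions, COs and NCOs hold steady with rapamycin alone. Failure will prompt a depletion check and later induction. Cdc5 expression must be comparable, and junction loss in crosslinked XhoI digests must accompany product formation.

The outcome is ΔCO/ΔNCO from induction to the final sample in the doubly treated culture, using percent lane signal in XhoI–NgoMIV digests. Values well above one indicate retained bias. Late NCOs may reflect Top3 activity, and small differences between alleles will not be interpreted.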